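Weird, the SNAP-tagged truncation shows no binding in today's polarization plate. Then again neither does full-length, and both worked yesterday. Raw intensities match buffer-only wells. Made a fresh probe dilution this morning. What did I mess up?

Probably the fresh probe dilution. If raw intensities match buffer alone, the reader is seeing essentially no fluorophore, so the polarization values are just noise. Dead protein would still give you normal intensity with low polarization, so this plate says nothing against either construct.

The likeliest slip is a skipped intermediate step, a nanomolar versus micromolar mix-up, or a tiny volume that never left the tip. You could also have picked up the unlabelled version, or made the dilution correctly and left it out of the master mix. Next comes probe sticking to the tube, especially if you diluted it in water or buffer without detergent. The other real candidate is the reader, with the wrong filters, gain, focal height or well selection loaded.

To tell them apart, read a few wells containing buffer, today's dilution, yesterday's if any remains, and a new dilution from the labelled stock at both the assay concentration and 100 times that. Use yesterday's saved protocol and the same plate type. If only today's dilution is dark, remake it. If it is bright, the probe never reached the plate or the first read was set up wrongly, and rereading the plate will settle which. If everything is dark, try a known dye for that channel, since a signal from it points to your stock tube and no signal points to the reader.

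When remaking it, thaw and mix the stock fully, pipette at least 2 µL per step, and use low-binding tubes with about 0.01% Tween-20 in the buffer. Check that a probe-only well gives roughly yesterday's counts before committing protein.

You may be able to save today's plate, too. If the probe is missing, add a twentieth of a volume of 20× probe to each assay well, equilibrate as usual and reread. That should show whether both proteins bind, though I'd use a fresh plate for reported Kd values if this one has sat for hours.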